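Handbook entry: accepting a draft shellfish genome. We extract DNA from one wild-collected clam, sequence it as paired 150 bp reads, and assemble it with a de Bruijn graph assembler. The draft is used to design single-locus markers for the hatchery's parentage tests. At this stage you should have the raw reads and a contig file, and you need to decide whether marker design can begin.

Wild clams often exceed 1% heterozygosity, so one small parameter change can shatter the assembly, adding perhaps half again in redundant fragments while losing real sequence.

1. Estimate haploid size and heterozygosity from read k-mers, because these are independent of assembly.
2. Map the reads back, remove duplicates, and measure depth and SNPs per base. Separately assembled alleles lower both, while collapsed copies raise both locally.
3. Try neighbouring settings and keep a contiguous draft matching the estimates, because discarding fragments restores nothing.

The size of the effect comes from limited evidence, so measure it for each species.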